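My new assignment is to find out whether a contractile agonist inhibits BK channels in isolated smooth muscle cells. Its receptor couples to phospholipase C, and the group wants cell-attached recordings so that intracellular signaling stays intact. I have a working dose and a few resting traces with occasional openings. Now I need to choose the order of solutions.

Ordinarily I would record baseline and add agonist, but the resulting calcium rise stimulates BK channels and could hide inhibition of an already tiny signal. Instead, I'll first apply 1 µM ionomycin in saline containing 1.8 mM calcium, wait for steady activity, and then add agonist on top. That gives me openings to lose, forestalls another calcium rise, and preserves signaling that calcium removal might cripple. Using NPo, the average number of open channels, I'll calculate inhibition as 1 − NPo(combined)/NPo(ionomycin). The supporting evidence is narrow, so I'll image calcium to confirm that it stays level.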